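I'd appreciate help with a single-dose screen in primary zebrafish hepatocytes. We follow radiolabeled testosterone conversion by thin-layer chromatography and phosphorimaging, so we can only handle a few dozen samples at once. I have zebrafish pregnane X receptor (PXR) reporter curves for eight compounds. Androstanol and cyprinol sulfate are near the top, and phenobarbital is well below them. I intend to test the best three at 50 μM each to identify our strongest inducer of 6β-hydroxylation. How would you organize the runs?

Advancing the best reporter hits at one shared dose is customary, but it could discard your strongest inducer. The reporter tells you approximately how much compound is needed, yet it can misjudge how high enzyme activity will climb. Phenobarbital at millimolar levels can reach around twice androstanol's activity, even though fish have no constitutive androstane receptor, and cyprinol sulfate may do very little. At 50 μM, phenobarbital would look nearly inactive. I would proceed as follows.

1. Keep all eight compounds, and give each its own dose near the top of its reporter curve. Use about 3 mM for phenobarbital. Androstanol needs several times its half-maximal concentration of roughly 20 μM.

2. Treat replicate wells for 48 hours. Include vehicle controls in every run, and check viability at each dose.

3. Wash the cells and add labeled testosterone. Identify the 6β spot with a standard and quantify it alone, per minute and per milligram of protein. The 15α, 16α and 16β products are unlikely to respond and would dilute the effect.

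4. Follow up responders with dilution series, since one dose cannot establish a plateau. Fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), with C as concentration, EC50 as the midpoint and n as the Hill slope. Name your winner from these maxima.

5. Run ethoxyresorufin O-deethylase assays alongside. Induction of both activities with matching EC50 values suggests the aryl hydrocarbon receptor. Unchanged deethylase activity, with induction at reporter-active concentrations, suggests PXR.

6. Repeat any disappointing steroid or bile salt with regular replacement of the dosing medium. Hepatocytes might clear these compounds quickly, and a recovered response would support that untested idea.

7. Check the leaders with flurbiprofen 4-hydroxylation, as a second substrate can change the order.

The expected sizes and pathways have limited support, so confirm your winner in a fresh cell preparation.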